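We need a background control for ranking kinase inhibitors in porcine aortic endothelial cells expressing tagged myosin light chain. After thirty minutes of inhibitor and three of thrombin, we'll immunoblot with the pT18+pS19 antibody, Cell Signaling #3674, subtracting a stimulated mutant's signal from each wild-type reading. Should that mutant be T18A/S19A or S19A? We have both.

Treating those as interchangeable extends a probe's specificity to material it wasn't validated on, where other things may bind it. Astrocyte-sorting beads illustrate the risk: in young mouse forebrain they also capture myelin-lineage cells, probably through a shared antigen. Your extra catch would be protein phosphorylated only at T18. Subtracting it as background would lower every reading and exaggerate percentage inhibition.

Use T18A/S19A. This antibody detects T18-phosphorylated S19A on blots, even though native lysates and immunofluorescence make it seem to require both phosphates. Before testing inhibitors, blot wild type and both mutants with and without thrombin, confirming expression with a total light chain antibody. Expect stimulated wild type and S19A to give tagged phospho-bands, and the double mutant none.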